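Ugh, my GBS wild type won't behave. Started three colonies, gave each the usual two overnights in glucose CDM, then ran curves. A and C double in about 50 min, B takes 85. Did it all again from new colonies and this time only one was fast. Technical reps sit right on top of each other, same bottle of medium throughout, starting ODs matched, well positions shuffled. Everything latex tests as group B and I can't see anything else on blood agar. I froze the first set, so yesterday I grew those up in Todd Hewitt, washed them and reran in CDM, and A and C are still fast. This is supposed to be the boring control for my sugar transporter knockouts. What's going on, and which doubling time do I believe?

My best bet is that your two CDM overnights are selecting faster mutants, which take over some cultures and not others. Suspect fabT, which encodes the fatty acid synthesis repressor. CDM can enrich GBS fabT mutants within one to three cultures, though this may vary with strain and recipe. Tight technical replicates clear the reader, and staying fast after freezing and Todd Hewitt suggests a heritable change. That makes 85 minutes the likelier ancestral rate. The alternative is that your stock already contains both types, which latex and blood agar would miss.

To tell them apart, Sanger sequence fabT from A, B, C and the stock. Use whole cultures and look for mixed peaks too, though variants below about 20% can hide. Different mutations in A and C favour independent adaptation, and an identical one suggests a preexisting variant. Meanwhile, streak the original stock, grow eight to ten colonies in Todd Hewitt, wash, and run them directly in CDM. Passage the same cultures twice in CDM and rerun. Uniformly slow cultures that speed up unevenly mean selection, while two speeds from the outset mean a mixed stock. Sequence whole genomes if it stays unclear.

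For the knockouts, skip CDM overnights entirely. Preculture everything in Todd Hewitt, wash twice in sugar-free CDM, and fit the exponential phase, using at least three colonies per strain. Check fabT in inocula and endpoint cultures, since selection can also happen during the assay. If the stock is mixed, use a purified clone matching the knockouts' background. Recheck any knockout curves that followed CDM overnights, since adaptation could hide or mimic a transporter phenotype, and confirm real defects by complementation.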